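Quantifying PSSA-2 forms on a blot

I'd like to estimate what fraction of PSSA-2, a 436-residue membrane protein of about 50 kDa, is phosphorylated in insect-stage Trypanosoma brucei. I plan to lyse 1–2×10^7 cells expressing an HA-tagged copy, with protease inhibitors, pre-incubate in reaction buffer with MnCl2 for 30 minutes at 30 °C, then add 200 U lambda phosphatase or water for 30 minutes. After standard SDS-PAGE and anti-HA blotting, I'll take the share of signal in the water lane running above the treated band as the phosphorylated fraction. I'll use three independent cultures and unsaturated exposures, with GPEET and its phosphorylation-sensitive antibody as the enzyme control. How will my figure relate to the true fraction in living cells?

Let's put the amounts beside the clock. We have roughly 100–200 µg of cell protein and probably picomoles of PSSA-2 at most. Lambda phosphatase at 200 U should be ample, so running out of enzyme is unlikely.

Now look at the water lane. It spends 60 minutes at 30 °C with the parasite's own phosphatases, no phosphatase inhibitors, and manganese, which activates several of them. Meanwhile, lysis dilutes ATP, so kinases stop replacing phosphate. Exposed sites can turn over within minutes in such lysates. With an illustrative half-life of 20 minutes, a true 80% becomes 10%, and even a two-hour half-life leaves only 57%. GPEET shows that the added enzyme works, but its survival in water wouldn't establish that PSSA-2's sites survive.

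We also count only molecules that shift. One phosphate adds 80 Da to 50 kDa, so separation depends on anomalous migration, and some phosphorylated forms may be missed.

Our figure will therefore probably underestimate the fraction in living cells, perhaps severely, and is at best a lower bound for the tagged protein. We should measure it in cells lysed directly in hot SDS or quenched with TCA, keeping the lambda-treated sample to identify the dephosphorylated band. Comparing that with the water lane reveals the incubation loss, and a Phos-tag gel can expose unshifted forms.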